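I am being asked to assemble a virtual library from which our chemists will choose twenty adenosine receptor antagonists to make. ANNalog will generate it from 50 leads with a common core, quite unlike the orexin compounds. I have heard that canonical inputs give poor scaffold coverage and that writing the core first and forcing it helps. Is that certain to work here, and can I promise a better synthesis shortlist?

I can't promise that. The gain is known for ANNalog on orexin-2 antagonists with one core, where sampled recall goes from roughly a twentieth to a fifth with core-first inputs, and to almost a quarter with forcing. My series is very different, and recovering known scaffolds doesn't establish potency. Still, the chemists can't select something that was never generated, so simply loading canonical strings risks a thin shortlist.

The inputs deserve most of my effort. I'll write a substructure query for the core and locate it in each lead. Then I'll shuffle repeatedly with RenumberAtoms, export with canonical=False, and save one string per lead that begins with the core according to _smilesAtomOutputOrder. Just choosing a core atom as the root could let the string branch away too soon.

Next I'll preload those opening tokens as already generated, checking that they leave our substitution sites open to change. I'll use multinomial sampling, which does better than beam search with core-first inputs, and aim for 5,000 outputs per lead, as fewer will cost recall. Temperature 1.2 and rejection of invalid partial strings are reasonable choices, without being proven optimal.

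Because the chemistry is so different, I'll run 36 leads four ways at the same budget: canonical, randomised core-late, core-first and forced-core. For each lead, recall is the number of distinct known Bemis–Murcko scaffolds found divided by the number known, with its own excluded from both. I'll average that and record how often the core survives.

The core-late run matters because the benefit may come from randomised spelling rather than position. Should it equal core-first, randomising is enough for unforced generation.

I'll set up the library with forced, core-first inputs as my default, and switch only if another format, canonical included, wins that comparison.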